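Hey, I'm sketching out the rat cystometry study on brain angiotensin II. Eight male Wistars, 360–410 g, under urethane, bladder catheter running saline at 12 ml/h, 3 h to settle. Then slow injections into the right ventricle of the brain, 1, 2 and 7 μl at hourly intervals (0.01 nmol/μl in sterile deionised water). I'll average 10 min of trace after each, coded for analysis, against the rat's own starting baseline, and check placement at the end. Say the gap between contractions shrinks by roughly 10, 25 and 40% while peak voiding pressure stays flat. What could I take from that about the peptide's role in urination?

From the rat's side, each injection brings a little water along with the peptide, and the volume rises with the dose, so pressure or hypotonicity could in principle mimic your dose response. But even 7 μl is only a few percent of its roughly 300 μl of cerebrospinal fluid, and about what it makes in a few minutes. Given slowly, that should cause a brief local disturbance, with an hour to recover between doses. It is unlikely to shorten the interval by 40%, whereas 10–70 pmol of angiotensin II is a credible centrally active dose.

Meanwhile, the rat spends about six hours under urethane with its bladder repeatedly filling. Irritation or incomplete emptying could gradually shorten the intervals, and your doses also rise with time. Still, urethane gives long, fairly stable anaesthesia, and three hours of settling should absorb most early drift. Effects that begin after each injection would argue against drift, and a few rats given matched water volumes would document both points.

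I would read your pattern as centrally administered angiotensin II facilitating the micturition reflex in a dose-related way, making voiding more frequent without detectably changing peak pressure. At a fixed 12 ml/h, a 40% shorter interval means about 40% less infused volume between voids, which fits a lower trigger threshold if emptying is unchanged. The doses are 0.01, 0.02 and 0.07 nmol, with some carryover possible. Identifying the receptor, or showing that the brain's own angiotensin II normally does this, would take antagonist experiments.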